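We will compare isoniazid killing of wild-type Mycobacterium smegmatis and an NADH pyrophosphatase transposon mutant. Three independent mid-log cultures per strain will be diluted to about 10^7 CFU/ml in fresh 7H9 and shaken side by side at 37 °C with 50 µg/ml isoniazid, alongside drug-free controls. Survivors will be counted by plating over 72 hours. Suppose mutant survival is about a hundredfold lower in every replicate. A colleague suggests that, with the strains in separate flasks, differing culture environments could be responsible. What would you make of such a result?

If this result misled me despite normal drug-free controls, where would the fault lie? It would have to be something that changed killing without visibly changing growth. Aeration or growth phase could do that, since isoniazid killing depends on metabolic state. But these cultures all start in mid-log, are diluted to the same density in fresh medium and shake side by side. I might expect flask variation of a few-fold, whereas it would need to reach a hundredfold and fall against the mutant all three times. That is very unlikely.

The other thing those controls cannot see is whether the disrupted gene itself is responsible, since a polar effect or second mutation would follow the strain into every flask. That is possible, but the enzyme offers a direct explanation. Activated isoniazid forms an adduct with NAD that inhibits InhA, and NADH pyrophosphatase can cleave that adduct, so losing it should increase killing.

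I would therefore read the result as real hypersensitivity of the mutant to isoniazid, most likely from loss of the pyrophosphatase. Separate flasks are not a credible explanation, and the comparison is sound as planned. Complementation would be the usual next step to assign the phenotype firmly to that gene.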